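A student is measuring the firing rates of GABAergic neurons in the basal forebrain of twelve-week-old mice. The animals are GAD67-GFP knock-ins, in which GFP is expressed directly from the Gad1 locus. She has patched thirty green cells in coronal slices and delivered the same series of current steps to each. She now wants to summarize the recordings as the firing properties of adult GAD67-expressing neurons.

Start from what makes a cell glow. Let A be the cells expressing a marker gene now, and P those that expressed it only earlier. In a Cre reporter cross, recombination is permanent, so ideally the labeled count is A + P and the fraction with the intended identity is A/(A + P). Cre-dependent virus given to adults removes the developmental contribution to P.

The choice therefore matters when P is large. In the basal forebrain, a Vgat-IRES-Cre cross can mark most cholinergic neurons, which favors injecting about 30 nl of virus and patching four weeks later. ChAT-Cre crosses are usually about as specific as virus, although labs and animals differ and either route needs ChAT staining.

These mice, however, make GFP directly from Gad1. There is no recombination step to preserve a record of development, and GFP decays after transcription stops. Thus P contributes essentially nothing, and fluorescence reflects current or recent expression.

She should proceed as planned, plotting firing rate against injected current, summarizing by mouse and reporting the cells as GAD67-GFP-positive neurons.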